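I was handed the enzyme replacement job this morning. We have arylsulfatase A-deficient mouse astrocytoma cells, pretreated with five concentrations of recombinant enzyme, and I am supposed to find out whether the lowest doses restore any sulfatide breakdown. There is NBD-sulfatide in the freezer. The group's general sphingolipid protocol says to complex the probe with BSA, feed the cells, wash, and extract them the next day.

The lowest doses will make very little product, so I need to think about where signal gets lost. First, BSA is a poor carrier here. Sulfatide is negatively charged, like DNA, and cationic FuGENE HD should get three to four times as much in. Per 35 mm dish, I'll take up 5 nmol dried probe in 1.5 µL methanol, combine it with 1.5 µL FuGENE HD, and add that to subconfluent cells in phenol red-free medium.

Second, extracting only cells would miss most of the product, because it is exported. After 6 hours at 37 °C, a wash and an 18-hour chase, I must keep the medium. I'll recover its lipids on C18, run thin-layer chromatography with standards, and scan for NBD-galactosylceramide and fatty acid. Untreated deficient cells should release almost none.

The uptake figure has little evidence behind it, so I'll first try both carriers and compare viability and probe per milligram of protein. I also want to see perinuclear vesicles under the microscope before I count that probe as internalized.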